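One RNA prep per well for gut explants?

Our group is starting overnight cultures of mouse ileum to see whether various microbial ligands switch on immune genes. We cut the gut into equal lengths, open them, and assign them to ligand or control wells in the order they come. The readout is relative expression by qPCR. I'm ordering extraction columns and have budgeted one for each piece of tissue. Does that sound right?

Best answer: Order two per well. By morning, many villi will be lying in the medium, and they can show clear induction when the piece they came from shows none. Normal reference gene values won't reveal the loss.

Chill the plate, remove the tissue, and rinse both tissue and well with cold PBS. Gather the medium and rinses with a wide-bore tip and centrifuge at roughly 500 × g for five minutes at 4 °C. Lyse that pellet straight away for one column, and use the other for the homogenized tissue. On your first attempt, look for villi under a microscope, spin longer if fragments stay suspended, and compare pellet RNA yield and integrity between groups.

Don't combine the two to save money. If villi contribute a share w of baseline target transcripts and respond F-fold, the mixture shows about 1 + w(F − 1). A hypothetical sixfold rise with w = 0.1 shrinks to 1.5-fold.

Also sort your pieces by the presence of a Peyer's patch and pair like with like within each mouse, as patch-bearing pieces can yield more responsive villi. Test every fraction for each ligand, because the responding compartment varies.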